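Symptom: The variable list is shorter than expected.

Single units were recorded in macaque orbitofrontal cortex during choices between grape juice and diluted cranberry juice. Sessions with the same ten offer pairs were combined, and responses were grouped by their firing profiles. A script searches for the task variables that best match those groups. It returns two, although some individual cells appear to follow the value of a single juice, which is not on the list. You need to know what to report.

Most people first rerun the clustering with more random starts and take the top score again. That seldom addresses the likely cause. Correlated variables produce adjacent clusters, pooling widens them, and the chance correction in adjusted mutual information (AMI) can make a real extra variable lower the score. A peak near two is compatible with about four encoded variables.

To fix this, stop using the peak as the count. Regress the responses on the candidates, and retain each successive variable that explains at least an additional 5% of them.

Next, split pools with bimodal relative values and remove outlying sessions. Recompute AMI between spherical k-means clusters and nearest-signed-variable labels for every cluster count and subset. Read off the leading subset at the size regression supports, and check whether its members recur across pools and jackknife samples. Report the peak alongside it as conservative.

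Do not simply double the peak, since support for any fixed ratio is slight. Measure your own shortfall by feeding the script simulated responses with known variables and realistic session variability.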